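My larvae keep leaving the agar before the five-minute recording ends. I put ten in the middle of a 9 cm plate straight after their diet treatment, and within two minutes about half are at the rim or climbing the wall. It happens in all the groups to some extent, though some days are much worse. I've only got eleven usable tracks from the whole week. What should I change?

Your plate is probably just too small. Third instars can crawl about a millimetre per second, so the rim is only a minute away. Use a 22 to 25 cm square dish of 2% agar if your camera can cover it. Otherwise, run three to five larvae for two minutes, keeping every track with at least 30 seconds away from the rim. That rule may also rescue this week's videos, and requiring complete tracks selects for slow animals anyway.

The bad days could reflect wandering larvae or variable agar moisture. Use timed collections, pick larvae from within the food, and pour plates the same day. If they exit on one side, check for light or heat gradients.

Avoid salt or quinine barriers, since diet could change how larvae respond to them.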